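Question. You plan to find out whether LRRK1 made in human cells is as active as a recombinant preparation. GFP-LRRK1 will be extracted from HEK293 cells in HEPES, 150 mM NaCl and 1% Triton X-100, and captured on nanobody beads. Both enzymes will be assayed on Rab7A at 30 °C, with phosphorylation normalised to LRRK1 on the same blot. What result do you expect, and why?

Model answer. Unequal amounts of enzyme are the obvious concern, but normalising to LRRK1 allows for them.

The more important difference is that the two enzymes reach the assay by different routes. Conditions that release a protein efficiently need not leave it working, and a blot counts impaired molecules along with active ones. Damage during preparation can therefore pass for a property of the source.

Here the cellular enzyme passes through 1% Triton, which gives normal LRRK1 recovery but low activity. Disruption of an active multimer is one untested explanation. I expect the beads to fall well short of the recombinant sample, inviting the mistaken conclusion that the whole gap reflects restraint of LRRK1 inside cells.

I would lyse in 0.3% CHAPS, or the more expensive 1% digitonin, since either keeps activity closer to the recombinant level, and leave Triton out of the washes. Evidence on the size of the loss is limited, so I would first compare matched Triton and CHAPS lysates. Triton can stay for direct blots of cellular Rab7A, of which the milder detergents extract only about half as much, but the enzyme for this comparison should come from CHAPS.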